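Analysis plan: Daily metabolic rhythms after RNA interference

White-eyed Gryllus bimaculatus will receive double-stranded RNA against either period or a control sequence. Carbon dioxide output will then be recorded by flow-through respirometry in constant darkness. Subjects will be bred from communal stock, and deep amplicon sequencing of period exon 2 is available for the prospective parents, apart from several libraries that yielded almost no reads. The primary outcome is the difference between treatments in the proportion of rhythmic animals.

Eligibility will depend on both parents having two intact copies of period. A deletion removing exon 2 and several later exons occurs in at least one colony of this strain, and its homozygotes behave like knockouts. They would lower rhythmicity in the control arm and dilute the treatment difference. Greater amplicon depth cannot reveal carriers, since every read comes from their remaining copy.

We will therefore divide each parent's exon 2 concentration, measured by digital PCR, by that of a single-copy autosomal reference. Values near 1 qualify, values near 0.5 disqualify, and intermediate values will be repeated. We will first validate the assay in our laboratory. Carriers are excluded because their phenotype is unknown.

Nearly empty libraries will be investigated as possible genotypes before being coded as missing. Repeated loss of exons 2 and 3, with exon 1 and an unlinked locus amplifying, will be scored as a suspected homozygous deletion and followed by mapping and cDNA sequencing.

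Qualifying parents will be mated in single pairs. Offspring dosage and baseline rhythms will be checked before randomization, and no subject will be excluded for becoming arrhythmic afterward.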